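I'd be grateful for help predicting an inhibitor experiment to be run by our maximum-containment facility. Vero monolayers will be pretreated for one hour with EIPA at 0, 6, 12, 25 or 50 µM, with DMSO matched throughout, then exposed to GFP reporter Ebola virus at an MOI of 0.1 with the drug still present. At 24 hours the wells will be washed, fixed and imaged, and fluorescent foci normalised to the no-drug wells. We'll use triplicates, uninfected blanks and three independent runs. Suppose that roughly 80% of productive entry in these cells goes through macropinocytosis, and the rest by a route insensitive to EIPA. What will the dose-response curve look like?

EIPA inhibits Na+/H+ exchange, acidifying the cytoplasm beneath the membrane and suppressing the actin ruffling that drives macropinocytosis. At an MOI of 0.1 and 24 hours, foci mostly represent separate initial infections, so their number should track successful entry.

Could a day in EIPA remove enough cells to distort that? Some stress is plausible at 50 µM, but established Vero monolayers are fairly robust, and most of the inhibition should occur at lower doses. Even losing a fifth of the cells at the top dose would only move a reading of 20% to about 16%. Mimicking the main decline would require most of the monolayer to die, which would be obvious on imaging.

Expect a dose-dependent fall that flattens towards roughly 20% of the no-drug count, the share entering by the insensitive route. Rough values would be 70–90% at 6 µM, 50–70% at 12 µM, 30–45% at 25 µM and 20–30% at 50 µM. The exact midpoint depends on potency in your cells, and the top dose may only approach the plateau.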